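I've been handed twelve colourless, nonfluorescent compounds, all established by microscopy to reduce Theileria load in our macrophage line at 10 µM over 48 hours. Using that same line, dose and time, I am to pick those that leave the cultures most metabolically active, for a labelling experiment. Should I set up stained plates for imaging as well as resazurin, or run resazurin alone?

Optical interference would be the first worry, but these compounds neither absorb visible light nor fluoresce. What gives me pause is using a host signal with antiparasitic drugs. If an effect shows only through a knock-on response, it gets missed whenever that response fails to follow. Theileria can be substantially depleted in cells that grow on normally, so a healthy well might be misread as an inactive compound.

Some of my twelve may behave just that way. But their activity is already settled under these conditions, and none will be rejected for leaving a healthy well. Recounting parasites couldn't change my selection.

I'll run resazurin alone, with vehicle wells and cell-free blanks, read within the linear range, and take forward the compounds with the highest signals relative to vehicle.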